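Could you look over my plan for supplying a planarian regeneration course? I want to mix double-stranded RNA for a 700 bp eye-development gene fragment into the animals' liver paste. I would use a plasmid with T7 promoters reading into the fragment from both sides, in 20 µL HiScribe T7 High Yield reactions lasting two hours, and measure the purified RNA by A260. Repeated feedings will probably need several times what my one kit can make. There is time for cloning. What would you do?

I would change the plasmid. For fragments of 120–1,500 bp transcribed in one tube with your kit, two promoters reading outward into separate copies produce around three to seven times as much duplex as two reading into one copy. Extra reactions with your present design would just use up the kit.

1. Put a leftward and a rightward T7 promoter back to back, 225 bp apart.
2. Place a copy of the fragment on each side, both in the same orientation. Flipping one would give you the same strand twice.
3. Beyond each copy, add three terminators (T7, rrnB T1, T7) oriented to stop the arriving polymerase.
4. Verify both copies, then cut the plasmid in its backbone.
5. Transcribe 250 fmol in 20 µL for two hours at 37°C. Follow with 2 U of TURBO DNase for 20 minutes at 37°C, RNase T1 to remove unpaired tails, and purification.
6. Calculate micrograms as A260 × 46.52 × dilution factor × mL.

Some targets give shortened duplexes in either design, so run a native gel, and make up the paste from full-length material.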